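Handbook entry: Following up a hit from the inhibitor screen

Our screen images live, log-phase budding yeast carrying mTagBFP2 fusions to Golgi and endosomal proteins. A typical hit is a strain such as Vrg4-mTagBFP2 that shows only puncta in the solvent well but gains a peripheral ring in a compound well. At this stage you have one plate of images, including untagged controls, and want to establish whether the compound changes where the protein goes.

Many mTagBFP2 fusions to internal yeast proteins show spurious plasma membrane signal that varies between experiments. Two wells can therefore differ without any effect of the compound. The evidence is qualitative and the frequency unknown, so test each hit directly. Steps 1 to 3 decide whether it stands.

1. Rebuild the fusion with GFP, preserving promoter, linker, terminus and copy number. This isolates the fluorophore as the variable. Switching termini leaves it in place, while untagged wells, surface markers and growth tests can all look reassuring when a ring is artifactual.
2. Image both fusions together, in solvent and compound, on at least three separate days. Tabulate the fraction of ringed cells by day, because pooling hides a signal that comes and goes. An unrelated mTagBFP2 fusion is a helpful addition, but its lack of rings cannot validate your hit.
3. Accept relocalization only when rings reproducibly follow the compound with GFP as well. Any tag can mislocalize a protein, so agreement carries the weight. Log blue-only rings as probable tag artifacts. Log untested rings as suspected artifacts, with no trafficking interpretation.
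4. Check the puncta independently, because they often remain informative. Image them against markers of the expected organelle and other punctate organelles, using about 30 cells in each of three replicates. Require a shared z-section and more than half the area overlapping, so that neighbors are not counted as matches.
5. Calculate colocalized puncta divided by total puncta in each channel. If brightness differs, use the channel with fewer puncta, since the dimmer label misses structures. Aim for above 44% with the intended organelle and below about 5% with others. Treat late Golgi and early endosomes as one compartment, because their markers overlap in yeast.

When building new strains, keep mTagBFP2 for internal reference markers whose surface signal can be ignored.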